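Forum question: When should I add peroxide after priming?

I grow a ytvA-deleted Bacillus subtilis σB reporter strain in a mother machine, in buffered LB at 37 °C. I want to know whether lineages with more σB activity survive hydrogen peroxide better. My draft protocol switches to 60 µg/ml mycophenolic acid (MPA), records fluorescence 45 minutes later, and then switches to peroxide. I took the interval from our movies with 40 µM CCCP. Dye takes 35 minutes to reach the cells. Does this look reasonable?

Best answer: Prime for hours. At these doses, CCCP gives a transient response that is half-maximal in about 20 minutes, but MPA needs about 190 minutes and then stays high. It probably lags because it acts indirectly, by depleting guanine nucleotides. Your draft would rank cells that are barely induced.

Those times come from one setup, so first image MPA alone every 10 minutes for at least 10 hours. Calculate (mean signal − baseline)/(maximum − baseline), and deliver peroxide once this stays above roughly 0.9. If you cannot run a pilot, allow 6–8 hours, which is an extrapolation, and err late.

Subtract your tubing delay from each arrival time. For MPA arriving at 0 and peroxide at +450 minutes, switch pumps at −35 and +415. Score each lineage as its average from +400 to +440 minus its pre-stress baseline, and confirm that the population mean is flat there.

Include DMSO and ΔrsbP controls, and record elongation, because prolonged nucleotide depletion could change survival independently of σB. Decide any exclusions from pre-peroxide frames only.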